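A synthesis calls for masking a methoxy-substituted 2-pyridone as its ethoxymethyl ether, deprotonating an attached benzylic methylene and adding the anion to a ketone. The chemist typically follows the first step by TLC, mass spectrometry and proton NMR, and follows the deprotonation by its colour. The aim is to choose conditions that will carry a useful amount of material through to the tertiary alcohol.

A pyridone can react at oxygen or nitrogen. Either route adds the same atoms, so the masses match, and either can give a methylene singlet near 5.7 ppm. Clean routine data therefore leave the attachment site open.

Chemists normally settle this by trusting silver salts in non-polar solvents to select oxygen. That rule comes from ordinary alkyl halides. With chloromethyl ethyl ether, silver carbonate can give entirely N-alkylation, and benzene or dichloromethane can favour nitrogen without silver. Oxocarbenium character and labile acetals may be responsible, but this is unproven.

The error then survives deprotonation, because both isomers can give a wine-purple anion. The N-protected anion may nevertheless give no adduct, presumably because it is too stabilised. The site must therefore be controlled and established beforehand.

1. Favour oxygen by dissolving a trial portion in dry DMF at about 0.3 M, without silver.
2. Add 2 equivalents of DIPEA, then 3 equivalents of chloromethyl ethyl ether, using a fume hood for this volatile carcinogen. Stir for about 3 hours at room temperature.
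3. Add water, extract into ethyl acetate and measure the crude ratio by NMR. Hope for about 4:1 in favour of oxygen, and vary solvent polarity first if it disappoints.
4. Separate the isomers on silica, beginning with 9:1 hexanes/ethyl acetate.
5. Record a carbon spectrum. A methylene between two oxygens resonates near 91 ppm, whereas one between oxygen and nitrogen should fall at 71–78 ppm. HMBC correlations to both carbons flanking nitrogen confirm the N-isomer, which calls for repeating the protection.
6. Lithiate the O-ether with 1.2 equivalents of LDA in THF at −78 °C for 90 minutes, then allow 5 hours with the ketone.

The evidence for this selectivity is slim, and other rings, such as quinolones, may add even when N-protected. Check both the site and the addition on each new ring system.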